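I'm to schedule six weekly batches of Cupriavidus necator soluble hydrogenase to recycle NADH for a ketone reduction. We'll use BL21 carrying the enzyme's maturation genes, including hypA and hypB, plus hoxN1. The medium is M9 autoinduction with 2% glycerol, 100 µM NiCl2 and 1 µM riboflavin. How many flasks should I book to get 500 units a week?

My flask count would rest on a single, untested level of a supplement. Nutrients stop helping once demand is met and can hinder beyond that, and a repeated recipe repeats the loss too consistently for anyone to notice.

Here the supplement is nickel. With the HoxN1 permease, 25–100 µM can substantially lower this enzyme's activity and impair growth, so I could spend six weeks growing extra flasks to offset my own medium.

For the autoinduced soluble enzyme, 1 µM can be enough. The IPTG-induced regulatory hydrogenase can benefit from 100 µM, but nobody knows why they differ, and results vary among labs. I'll therefore book a pilot first: 0, 0.3, 1, 5, 25, 100 and 500 µM in triplicate, recording growth and specific activity. I'll take the lowest dose giving maximal activity, and calculate the flasks from its units per litre.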